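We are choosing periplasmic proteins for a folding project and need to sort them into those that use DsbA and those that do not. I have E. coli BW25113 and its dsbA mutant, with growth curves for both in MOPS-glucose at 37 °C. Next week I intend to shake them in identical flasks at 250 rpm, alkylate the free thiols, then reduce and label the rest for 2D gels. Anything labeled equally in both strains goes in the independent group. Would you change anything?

Yes, add an oxygen-limited pair. In air, some real substrates acquire disulfides without DsbA well within one generation, so even identical flasks could put them in your independent group.

Fill 15 mL screw-cap tubes to the brim with each strain, seal them, and incubate them unshaken while your flasks run. Start thinly, so that most protein is made once oxygen is scarce. OD600 0.01–0.02 is an unvalidated first guess, so monitor spare tubes.

Harvest at OD600 0.4, or before any earlier plateau. As each cap comes off, pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Leave it on ice for at least 20 minutes, then label as planned.

Scale your signals to EF-Tu, GapA, AhpC and GroEL. Calculate wild type over mutant for label per protein, separately for tubes and flasks, and shortlist repeatable ratios of 1.5 or higher.

This effect has had little replication, so verify that mutant OmpA loses much more label in tubes than in flasks. Give proteins that respond only in tubes their own category, since they may manage without DsbA in air.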